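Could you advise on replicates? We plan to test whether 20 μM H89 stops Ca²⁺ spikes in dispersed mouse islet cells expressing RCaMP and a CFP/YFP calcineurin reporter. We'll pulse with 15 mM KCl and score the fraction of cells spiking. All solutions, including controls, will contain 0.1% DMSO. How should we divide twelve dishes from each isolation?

Solvent effects are the usual worry, but your matched DMSO covers them. My concern is that you are counting events under a drug that may reduce their size. Whenever events slip below a detection threshold, a loss of amplitude is recorded as a loss of responders, and replication only makes the wrong fraction more precise.

Your threshold is set by RCaMP. In MIN6 cells given these pulses, it can show nothing under H89 despite continuing spikes, probably because it binds Ca²⁺ too weakly. I can only suspect this in primary cells, but it would exaggerate the number silenced.

Give six dishes your present constructs. In the other six, express RCaMP with the high-affinity YC-Nano50, leaving out the calcineurin reporter because their spectra overlap. Split each set into three treated and three control dishes, keep H89 in every treated wash, and repeat across isolations. Check that both indicators follow every control pulse, then take your spiking fraction from YC-Nano50. If RCaMP is missing spikes, treated cells should show pulse-locked ratio rises beside a flat red trace.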